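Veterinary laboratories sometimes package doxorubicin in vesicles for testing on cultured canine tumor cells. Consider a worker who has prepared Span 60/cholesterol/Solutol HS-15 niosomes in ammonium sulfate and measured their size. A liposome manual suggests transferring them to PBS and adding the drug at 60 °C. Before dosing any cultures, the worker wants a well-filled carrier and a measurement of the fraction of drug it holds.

Loading conditions must suit the membrane. These niosomes take up doxorubicin better unheated, apparently because heat lets their gradient leak away. Transfer them into 0.1 M Tris, pH 9.0, and promptly incubate with drug for about an hour at room temperature, away from light. This buffer gives around twice the entrapment of PBS. After cold centrifugation, percent entrapment is 100 × (1 − supernatant concentration/total concentration). That figure includes gradient-independent uptake, which Tris-filled control vesicles estimate. Remove free drug before dosing. Because this guidance rests on few data, verify it on a divided batch.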